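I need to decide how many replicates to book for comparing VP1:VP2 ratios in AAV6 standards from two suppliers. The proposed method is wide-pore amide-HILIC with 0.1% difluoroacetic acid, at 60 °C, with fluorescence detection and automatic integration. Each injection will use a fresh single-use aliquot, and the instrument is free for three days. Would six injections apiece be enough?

Repeated thawing would be most people's concern, but single-use aliquots remove it.

What bothers me is that each amount comes from one time window in a mixture of relatives. Species sharing a window get added together, however often I measure. Plant genotypers face this when a related locus gives a PCR band of wild-type size, making two insertion copies look like one.

My intruder would be VP1 under the VP2 peak. I could obtain two precise but low ratios, and misjudge the gap between suppliers.

AAV2 needs a column near 25 °C for this reason, since overlap at 60 °C can reverse the proteins' ranking despite tight replicates. I can only suspect that of AAV6, so the first day goes to running one sample at 25, 45 and 60 °C. If VP1 and VP2 trade area while their sum stays level, I will read that as overlap. I will adopt the best-resolving temperature with acceptable recovery and carryover, and set the replicate number from the scatter there.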